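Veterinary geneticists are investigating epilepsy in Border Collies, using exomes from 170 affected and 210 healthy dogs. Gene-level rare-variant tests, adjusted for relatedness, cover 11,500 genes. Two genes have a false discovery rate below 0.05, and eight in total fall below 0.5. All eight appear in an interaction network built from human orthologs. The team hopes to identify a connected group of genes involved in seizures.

**Question 1. Which genes should receive heat in a HotNet2 search?**

Heat the 20 network genes with the lowest p-values. To reach that answer, rank all tests and find q(i), the smallest value of 11,500 × p(j)/j for j ≥ i. Use the network genes with q < 0.5 unless they number fewer than 20, as these eight do. Each chosen gene gets −log p, and every other gene gets zero.

**Question 2. What is wrong with choosing two genes, or a hundred?**

HotNet2 picks connected genes from those supplied. Two leave it nothing new to find, and it may refuse to run. A hundred offer so many chance connections that over half the output may be false. Cutting where the local false discovery rate curve bends can err in either direction.

**Question 3. How far should the team trust a cluster?**

Its members are only candidates. The team should show all four δ thresholds, inspect each gene, and report isolated hits too. The rule rests on simulations, so rerunning the entire analysis with labels shuffled in a way that respects relatedness is a useful check.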